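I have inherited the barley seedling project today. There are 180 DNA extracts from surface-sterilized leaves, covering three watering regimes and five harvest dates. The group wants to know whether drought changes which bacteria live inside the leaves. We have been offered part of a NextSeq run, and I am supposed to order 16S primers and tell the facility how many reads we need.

Nearly all this DNA is barley, so general primers would mostly buy me organelle reads. I'll use 799F/1193R for V5–V7 to disfavor chloroplasts, and cut away the longer mitochondrial band.

Can I trust that alone? Other labs' outcomes range from hardly any host to above 90%, and chloroplast product hides in the bacterial band. I need to sequence a few extracts first and classify what comes back.

If barley remains abundant, I'll order blocking oligos against the rRNA genes of the organelles I actually see. A mitochondrial blocker can be enough in wheat leaves, whereas galls can need both organelles blocked. Mine must match our cultivar exactly, mismatch bacteria, melt above the primers and carry a 3′ C3 spacer to stop extension. They go into the first PCR, starting at fivefold excess and tuned with annealing temperature. Size selection stays.

Then I'll sequence three blocked and unblocked pairs and a blank, watching for missing taxa. My request to the facility will be the bacterial depth where rarefaction levels off, divided by my lowest bacterial fraction, times 180, counted after filtering.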